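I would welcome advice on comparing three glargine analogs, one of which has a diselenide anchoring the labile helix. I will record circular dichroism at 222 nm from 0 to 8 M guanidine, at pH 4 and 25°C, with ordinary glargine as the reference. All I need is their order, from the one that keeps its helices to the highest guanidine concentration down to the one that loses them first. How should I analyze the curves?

Use the midpoints of your circular dichroism (CD) curves.

A diselenide on glargine's labile helix does cause trouble when a two-state free energy is read as a gain for the entire fold, because core amide exchange slows far less than that energy predicts. Such a claim calls for matched exchange measurements. You, however, want only the order in which the proteins lose helix in guanidine, and CD observes that directly.

Prepare all four proteins at the same concentration in the same buffer, and check the guanidine concentrations by refractive index. Let each sample equilibrate, subtract its blank, and collect enough points to define both baselines. At each concentration, calculate the fraction of helical signal lost as (θ − θfolded)/(θunfolded − θfolded), using the baseline values at that concentration. The midpoint is where this fraction reaches one half.

Repeat the titrations to estimate the uncertainty, and treat midpoints that cannot be distinguished as ties. Then list the proteins from highest midpoint to lowest, and report that as their order of resistance to helix loss.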